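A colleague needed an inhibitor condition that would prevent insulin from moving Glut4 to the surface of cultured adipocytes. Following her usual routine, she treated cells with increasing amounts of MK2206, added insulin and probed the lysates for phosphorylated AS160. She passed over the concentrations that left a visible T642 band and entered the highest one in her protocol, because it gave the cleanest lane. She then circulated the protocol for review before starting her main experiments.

Select the concentration by measuring translocation, and accept it only if inhibitor-resistant Akt restores the response. MK2206 can eliminate insulin-driven Glut4 movement while leaving substantial T642 phosphorylation, for reasons that remain unsettled. Some of the rejected concentrations may thus have worked completely, in which case the extra drug only adds off-target risk. The protocol should be revised as follows.

1. Prepare adipocytes carrying HA-Glut4-GFP, with and without the resistant mutant Akt2-W80A. Hold both constructs close to endogenous abundance.
2. Withdraw serum for two hours. Apply vehicle or a half-log series of MK2206 spanning 0.01 to 10 µM for 60 minutes, followed by 30 minutes with or without 1 nM insulin.
3. Label HA on unpermeabilized cells and record background-corrected HA/GFP. Score roughly 50 cells per condition in three or more experiments.
4. Express the response left at each concentration as (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone).
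5. Keep the lowest concentration that meets a tolerance fixed beforehand, such as 5–10% remaining, depending on noise. Around 1 µM is likely to be enough. The blots should show that Akt was engaged, but band intensity should carry no pass mark.
6. At that concentration, verify that mutant cells translocate normally and have the same insulin dose-response as uninhibited controls. Verify also that the mutant has no effect without drug. This ties the block to Akt, which a viability assay cannot do.

Resistance is established only through 1 µM, so failed rescue above that could reflect inhibition of the mutant or another target.

These figures derive from a single mouse adipocyte line, and other groups' findings are mixed. She should check the relationship by blotting sister cultures alongside the imaging, and repeat the titration if she changes cells, shortens pre-incubation, uses saturating insulin or studies another Akt output.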